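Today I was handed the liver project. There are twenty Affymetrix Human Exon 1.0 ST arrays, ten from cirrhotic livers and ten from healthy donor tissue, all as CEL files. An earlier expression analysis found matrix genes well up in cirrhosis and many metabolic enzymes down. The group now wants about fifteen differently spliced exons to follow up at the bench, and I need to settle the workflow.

I need exon change minus gene change, in log2 units, so my two measurements must respond equally to expression. My first instinct was IterPLIER for genes alongside PLIER for exons, but the gene changes would come out comparatively inflated. If an unspliced matrix gene read as +2.5 while its exons read as +2, I would get an index of −0.5 and call it skipping. The falling enzymes would give me false inclusion. Tightening the p-value would preserve such a consistent error.

So I will run `apt-probeset-summarize -a rma` on core probesets and again on core meta-probesets, without logging the output a second time. I will count an exon as present when DABG gives p < 0.05 in at least five livers of a group. I will keep uniquely hybridizing exons present in either group, from genes with at least half their exons present in each, and test per-sample exon-minus-gene values.

Before choosing fifteen, I must see that the index is roughly uncorrelated with gene fold change. Even then, they remain candidates until RT-PCR confirms them.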